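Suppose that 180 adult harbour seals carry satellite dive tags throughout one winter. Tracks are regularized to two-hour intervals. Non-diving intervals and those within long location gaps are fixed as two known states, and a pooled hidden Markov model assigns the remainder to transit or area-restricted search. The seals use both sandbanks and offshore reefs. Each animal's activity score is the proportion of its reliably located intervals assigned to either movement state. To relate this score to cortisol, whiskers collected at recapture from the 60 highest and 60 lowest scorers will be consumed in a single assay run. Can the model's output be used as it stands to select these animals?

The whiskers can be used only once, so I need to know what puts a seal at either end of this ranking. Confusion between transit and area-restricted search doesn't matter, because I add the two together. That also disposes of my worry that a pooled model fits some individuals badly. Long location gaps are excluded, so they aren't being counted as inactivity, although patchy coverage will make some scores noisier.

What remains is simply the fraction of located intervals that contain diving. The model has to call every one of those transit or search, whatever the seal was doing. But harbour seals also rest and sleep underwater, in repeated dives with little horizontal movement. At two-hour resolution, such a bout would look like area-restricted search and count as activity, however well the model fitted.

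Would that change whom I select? Only if it made the stated score wrong. That score counts every reliably located diving interval, with no requirement that the seal was feeding or swimming hard. A bout of resting dives counts once whether it is labelled search or transit. I should describe the result as a relation between cortisol and time spent diving, but the seals with the highest and lowest values of that measure are still correctly identified.

I can see this by imagining that the model had never been fitted. I would discard the long gaps, count the intervals that passed the diving rule, and divide by all the reliable ones. Both classifications were fixed beforehand, so this tally would reproduce all 180 scores exactly. Seals on reefs and sandbanks may move so differently that the pooled model divides their time badly between search and transit, yet that division never enters the calculation. More movement states or individual fits would hand me the same 120 names.

So yes, I'll take the top 60 and bottom 60 from the existing output and send their whiskers for the single assay run.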